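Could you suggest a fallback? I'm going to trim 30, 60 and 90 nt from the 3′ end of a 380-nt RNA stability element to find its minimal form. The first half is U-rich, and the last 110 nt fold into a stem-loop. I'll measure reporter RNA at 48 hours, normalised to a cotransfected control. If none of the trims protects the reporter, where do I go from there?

Uneven transfection is the usual worry, but your cotransfected control accounts for that. I would look instead at how all three cuts stop inside one structure. A half-dismantled part can obstruct something that would run without it. Proteins sometimes behave this way: deleting part of a region kills function, while deleting all of it brings some back, possibly because the stump misfolds.

Your stump is 20–80 nt of stem-loop, which might pair with the core and make a dispensable end look essential.

Three failures in a row therefore wouldn't establish a requirement, so keep going. Remove 115, 122 and 130 nt, and compare each construct with full-length and no-element reporters. Continue until deeper cuts, including loss of the next whole domain, stay inactive. If nothing recovers, the conventional boundary stands. Otherwise, take the shortest construct that reproducibly protects, regardless of the failures before it.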